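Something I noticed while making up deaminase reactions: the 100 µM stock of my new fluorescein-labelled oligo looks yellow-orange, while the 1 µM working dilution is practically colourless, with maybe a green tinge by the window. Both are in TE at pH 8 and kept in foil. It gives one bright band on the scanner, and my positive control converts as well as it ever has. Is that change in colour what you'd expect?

Yes, that's just what you'd expect, and your single bright band and normal positive control say the oligo is fine.

Fluorescein absorbs blue light, peaking near 495 nm. At 100 µM it removes enough blue for the solution to look yellow-orange, even in a small tube. At 1 µM the absorbance is only about 0.075 over a centimetre, which is barely visible. The green tinge by the window is the fluorescence itself, at around 520 nm, excited by daylight.

TE at pH 8 and foil are the right conditions, so carry on with your reactions as you are.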